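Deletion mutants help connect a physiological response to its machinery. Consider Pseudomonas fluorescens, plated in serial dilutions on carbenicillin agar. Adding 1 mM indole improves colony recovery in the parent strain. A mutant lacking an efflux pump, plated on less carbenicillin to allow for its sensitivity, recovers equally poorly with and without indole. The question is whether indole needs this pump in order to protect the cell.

Losing a pump can change how much indole is protective, so 1 mM may simply miss the mutant's range. Plate both strains at 0, 0.1, 0.25, 0.5 and 1 mM, with and without their matched carbenicillin doses, keeping indole levels in separate containers. Compare surviving fractions across the series, widening it if nothing appears. Repeatable protection anywhere rules out a strict requirement, whereas a flat curve that complementation repairs supports one within that range. Efflux mutants may need less indole, but the evidence is qualitative and largely from another species, so measure the direction yourself.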